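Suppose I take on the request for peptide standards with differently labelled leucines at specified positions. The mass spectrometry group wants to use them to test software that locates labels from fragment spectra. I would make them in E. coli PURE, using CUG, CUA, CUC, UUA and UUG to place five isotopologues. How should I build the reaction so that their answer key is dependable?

Most people would first transcribe the broad wobble readers, Leu(UAG) and Leu(UAA), and leave the other three native for efficiency. That puts more labels at the wrong codons than a fully transcribed set does, even with hyperaccurate mS12 ribosomes, and the software would get the blame. Replacing all five and using mS12 gives the assigned reader about three quarters of each codon or better, so the key should list measured shares. I'll charge five unmodified transcripts with their respective labels and supply 5 µM of each to mS12 ribosomes.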